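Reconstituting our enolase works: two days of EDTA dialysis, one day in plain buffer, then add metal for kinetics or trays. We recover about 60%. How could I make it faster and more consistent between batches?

I would replace both dialyses with a short EDTA incubation and a desalting column, which should take about half a day. Try it on a small portion first, alongside your current method.

Incubate the enzyme at 2 to 5 mg/mL with 10 mM EDTA in 50 mM HEPES, pH 7.5, and 100 mM KCl for one to two hours on ice. Desalt twice into the same buffer, Chelex-treated and without EDTA, using rinsed plasticware. Avoid phosphate, which binds enolase and helps retain metal. Add your metal promptly, typically 1 to 2 mM magnesium for kinetics or 2 to 5 mM for trays, because the apoenzyme is less stable. Allow 30 minutes, then spin out any aggregate.

For consistency, fix the protein concentration and timings, and record both protein yield and specific activity. Low yield with normal specific activity points to handling losses or precipitation, whereas low specific activity suggests damage or carried-over EDTA. Also assay without added metal, using metal-free substrate. More than a few percent of full activity means you should extend the EDTA step overnight, or fall back on dialysis with three changes a day. If batches still differ, check the stripped protein by ICP-MS, since some enzymes keep metal from the expression host despite EDTA, though yours may not.

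Making one large batch and flash-freezing single-use aliquots will help most, once a test thaw shows that activity survives. If you only ever add back magnesium, skip stripping and just exchange the buffer.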